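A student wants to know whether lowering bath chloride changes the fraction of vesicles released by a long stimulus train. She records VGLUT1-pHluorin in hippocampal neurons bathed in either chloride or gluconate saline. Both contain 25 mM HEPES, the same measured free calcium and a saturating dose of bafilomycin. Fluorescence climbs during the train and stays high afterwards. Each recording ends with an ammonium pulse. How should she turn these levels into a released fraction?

Start with what determines a vesicle's brightness after retrieval. It encloses bath solution and dims as its pump delivers protons. When chloride is scarce, delivery appears limited, so trapped buffer can determine where dimming stops. An experiment on reacidification would therefore need different HEPES concentrations and a second substitute.

Here bafilomycin blocks the pump in both baths. There is no pumped proton load for the buffer to absorb, and retrieved vesicles remain near bath pH. The standard calculation follows.

Let N be the number of labelled vesicles, n the number that have fused at least once, and b the brightness gained when one becomes neutral. The train raises fluorescence above baseline F0 by n × b. Ammonium neutralises the remaining vesicles, bringing the total rise to N × b. Dividing cancels b:

n/N = (Ftrain − F0)/(Fammonium − F0).

She should calculate this ratio for each bouton, average within coverslips, and compare the salines across independent cultures. The sustained signal measures cumulative release, and the matched HEPES concentration is adequate.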